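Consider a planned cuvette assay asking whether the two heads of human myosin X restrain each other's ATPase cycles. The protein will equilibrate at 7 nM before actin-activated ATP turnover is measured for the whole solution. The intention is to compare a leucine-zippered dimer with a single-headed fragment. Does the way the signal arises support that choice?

Every head contributes to turnover. If a fraction f of heads is paired, the rate per head is v = f × v(dimer) + (1 − f) × v(monomer).

Without a zipper, a 0.6 µM Kd predicts f ≈ 0.02. Even if pairing halved the rate, v would fall only 1%.

Dismissing unzippered, full-length myosin X is a mistake in single-molecule imaging, where walkers are picked out individually and fresh dilutions supply enough. This cuvette averages over an equilibrated population, so f must approach one. Use the zippered dimer.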